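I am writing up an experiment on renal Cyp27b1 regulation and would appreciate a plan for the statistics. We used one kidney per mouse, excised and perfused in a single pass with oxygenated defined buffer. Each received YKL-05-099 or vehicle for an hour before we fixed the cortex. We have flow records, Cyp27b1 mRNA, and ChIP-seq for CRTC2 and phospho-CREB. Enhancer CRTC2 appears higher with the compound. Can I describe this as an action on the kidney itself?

Your kidneys met the drug after excision, in buffer that passed through only once. They had no connection to the parathyroid glands, so a reproducible difference from vehicle can be read as an action on the kidney.

This matters because dosing an intact mouse with YKL-05-099 can increase parathyroid hormone (PTH) secretion and add a full hormonal phospho-CREB response to the direct effect. Such experiments call for serial PTH and FGF23 measurements and a chemically distinct inhibitor that leaves PTH alone. The rise is not a consistent finding across laboratories, so test for it during the first three hours of any whole-animal follow-up. In your apparatus, the drug has no way to summon PTH, and the standard analysis is appropriate.

First, review the flow records and apply the same viability criteria to both groups. Poor perfusion can alter transcription regardless of treatment.

Second, count reads over identical Cyp27b1 enhancer windows in every sample and normalize the libraries for each antibody. Treat each kidney as one biological replicate.

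Third, divide the mean normalized density in treated kidneys by that in vehicle-perfused kidneys, and give a confidence interval. Show the underlying counts, since a nearly empty vehicle window can make modest recruitment look enormous.

Fourth, interpret the factors separately. SIK inhibition predicts more CRTC2 with little change in phospho-CREB. If phospho-CREB does increase, look for a cause within the organ or the assay.

Fifth, compare mRNA between groups. A small change at one hour would not contradict the ChIP, because transcript levels can peak hours after recruitment.

If the CRTC2 difference holds, write that YKL-05-099 acts on the isolated kidney to recruit CRTC2 to these enhancers. Limit the claim to your tested concentration, and note that one compound does not by itself identify the responsible kinase.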